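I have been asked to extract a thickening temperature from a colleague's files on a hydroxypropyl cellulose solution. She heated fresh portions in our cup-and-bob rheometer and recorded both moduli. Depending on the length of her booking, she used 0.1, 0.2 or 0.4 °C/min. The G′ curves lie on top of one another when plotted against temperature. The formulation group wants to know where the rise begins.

I would worry if the onset moved with heating rate. Quick ramps in a cup can read low, possibly because the sensor warms behind the liquid. Labs disagree about that, so anyone using a different fixture should compare rates there. Her files already make that comparison: a fourfold change in rate leaves the curves in place, so she was on the slow plateau. I will read the upturn as usual, without corrections or new runs. I will label it the onset of association, since gelling and clouding may both come later.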